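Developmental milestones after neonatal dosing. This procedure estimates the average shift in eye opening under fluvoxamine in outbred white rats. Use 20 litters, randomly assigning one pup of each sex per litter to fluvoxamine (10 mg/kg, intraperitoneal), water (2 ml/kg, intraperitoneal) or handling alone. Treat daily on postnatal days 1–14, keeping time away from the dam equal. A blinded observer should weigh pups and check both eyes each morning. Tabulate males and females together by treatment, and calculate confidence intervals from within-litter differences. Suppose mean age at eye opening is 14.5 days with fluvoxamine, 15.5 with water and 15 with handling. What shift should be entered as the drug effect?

The direct estimate is fluvoxamine minus water, 14.5 − 15.5 = −1.0 day. Water is the appropriate comparator because those pups share the daily injections as well as the handling and separation. Comparing fluvoxamine with handling alone would give −0.5 day, which mixes the drug's effect with the apparent half-day delay from the injection procedure.

Pooling the sexes could distort this if one treatment contained more females and females opened their eyes at a different age. Here, however, every litter supplies one male and one female to each treatment, so any baseline sex difference cancels. The sexes might also respond differently to the drug, but the pooled figure would still be their equally weighted average, which is what the procedure sets out to estimate. For illustration, shifts of −1.5 days in males and −0.5 day in females would correctly average to −1.0 day.

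For the confidence interval, subtract the mean of the two water pups from the mean of the two fluvoxamine pups in each litter. The 95% interval is the mean of those 20 differences plus or minus 2.09 times their standard error, using 19 degrees of freedom. Record the water-minus-handling difference of +0.5 day separately.

The pooled comparison holds. Enter the drug effect as −1.0 day with its interval, meaning that eyes opened on average one day earlier with fluvoxamine than with water injections.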